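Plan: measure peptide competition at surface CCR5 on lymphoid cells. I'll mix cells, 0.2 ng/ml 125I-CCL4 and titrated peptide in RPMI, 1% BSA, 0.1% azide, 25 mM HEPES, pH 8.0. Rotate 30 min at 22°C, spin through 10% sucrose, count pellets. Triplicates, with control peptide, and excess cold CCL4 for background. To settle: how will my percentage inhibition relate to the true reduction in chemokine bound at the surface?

Your pellet contains all cell-associated label, so the main question is how much has moved inside. CCL4 drives CCR5 internalisation, and azide will not fully deplete ATP in glucose-containing RPMI. However, uptake is much slower at 22°C than at 37°C, the incubation is short, and your tracer is only about 25 pM, occupying few receptors. Any uptake should also scale with surface binding and so largely cancel in the percentage. Serious distortion would require a large internal pool that the peptide affects differently, which is unlikely here.

The spin could lose bound tracer or carry free tracer down, but passage through sucrose is brief relative to dissociation of a high-affinity chemokine. Proportional losses cancel, while trapped fluid and nonsaturable sticking are removed by your cold CCL4 background.

Tracer depletion or incomplete equilibration could shift the IC50, so keep binding below roughly 10% of input and check a longer incubation if you want an affinity constant. Neither stops the pellet from reporting how much is actually bound at 30 minutes.

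Your percentage inhibition should therefore track the true reduction in specific surface-bound CCL4 closely, approximately one to one. Calculate it as 100 × (counts without peptide − counts with peptide)/(counts without peptide − counts with excess cold CCL4), with the control peptide expected to give about zero. A reading of 50% means about half as much chemokine specifically bound at the surface, although it does not by itself show that the peptide occupies the same site.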